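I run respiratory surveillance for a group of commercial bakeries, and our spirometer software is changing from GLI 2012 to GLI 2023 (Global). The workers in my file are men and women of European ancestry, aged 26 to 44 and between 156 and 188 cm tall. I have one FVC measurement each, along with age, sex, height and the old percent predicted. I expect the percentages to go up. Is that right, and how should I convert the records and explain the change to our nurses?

Yes, expect them to go up. That expectation becomes unreliable at the ends of the age range. GLI 2023 used a single weight for each ancestry group within each sex, and its curve appears to have picked up the predominance of Europeans among the youngest and oldest subjects. At average height, its FVC prediction overtakes the old European one at around 78 in women and 91 in men, and its relative decline is slower from about 52.

Your oldest baker is 44. Throughout your range, the Global prediction lies below the European prediction, so an ordinary conversion is all you need.

1. Confirm that the stored percentages used the GLI 2012 European equation, and that ages are in years and heights in centimeters.
2. Obtain each worker's predicted FVC from both equations, using age and height on the day of the test.
3. Calculate new percent predicted as old percent predicted × old prediction / new prediction. This should match 100 × measured FVC / new prediction, apart from rounding. If anyone's percentage falls, look for an entry or coding error.
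4. Take the new z scores and lower limits of normal directly from GLI 2023. They depend on the spread of the reference values too, so the ratio above does not convert them.
5. Summarize the mean change for men and women, and list anyone whose classification changes for the occupational physician to review.
6. Label every record with its equation, and compare future tests with the converted baseline so that the software change cannot hide a real loss.

Tell the nurses that the measured volumes are exactly as they were. The percentages are higher because each volume is now divided by a smaller expected value, and the increase does not mean that anyone's lungs have improved.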